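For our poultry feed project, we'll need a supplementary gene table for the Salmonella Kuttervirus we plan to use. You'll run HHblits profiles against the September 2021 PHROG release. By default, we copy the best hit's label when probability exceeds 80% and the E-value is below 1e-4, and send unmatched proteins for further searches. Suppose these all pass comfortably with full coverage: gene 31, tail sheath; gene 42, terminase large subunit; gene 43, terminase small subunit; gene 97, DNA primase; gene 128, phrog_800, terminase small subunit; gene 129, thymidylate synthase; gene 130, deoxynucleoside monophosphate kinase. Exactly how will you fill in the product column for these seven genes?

Strong scores and full coverage make chance matches and isolated shared domains unlikely. They establish membership of a family, however, and do not validate the label attached to it. Copying that label also exempts a protein from further searches, so a wrong name would pass unchallenged.

Tail sheath and DNA primase are expected in this contractile-tailed phage. Genes 42 and 43 form the usual adjacent pair of terminase subunits, so their labels have support from gene order. Gene 128 would be a second small subunit, far from that pair and beside two nucleotide metabolism genes. A duplication is possible, but a mislabelled phrog_800 profile is more plausible. Small terminase subunits are poorly conserved, and a confident match cannot exclude an error inherited from the database.

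The neighbouring genes offer a clue. As I recall, Kuttervirus phages replace some thymine with a hypermodified base derived from hydroxymethyluracil, and their thymidylate synthase homologue probably acts as a dUMP hydroxymethylase. A family-level name is therefore safer for gene 129, while the kinase label is already broad enough. Gene 128 could belong to the same pathway, but position alone cannot assign its function.

The product column will read "tail sheath protein" for gene 31, "terminase large subunit" for gene 42, "terminase small subunit" for gene 43, "DNA primase" for gene 97, "hypothetical protein" for gene 128, "thymidylate synthase family protein" for gene 129 and "deoxynucleoside monophosphate kinase" for gene 130. Gene 128 will go for further searches with the unmatched proteins, with its phrog_800 hit recorded in a note. Copying its label unchanged would carry a substantial risk of reporting a second small terminase subunit that the phage does not have.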